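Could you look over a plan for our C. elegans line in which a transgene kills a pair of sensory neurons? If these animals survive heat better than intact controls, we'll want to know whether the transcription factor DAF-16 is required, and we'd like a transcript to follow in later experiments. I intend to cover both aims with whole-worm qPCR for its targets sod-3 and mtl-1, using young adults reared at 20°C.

Cross the ablation transgene into a daf-16 null, such as mu86, and let heat survival decide the requirement. In daf-10(m79) sensory mutants sampled your way, sod-3 and mtl-1 do not go up, although most of the added lifespan needs DAF-16. Should ablation behave similarly, your qPCR could hide a real dependence.

Test intact and ablated worms, each with and without daf-16. Within each background, divide the ablated animals' mean survival time by that of the intact ones. An advantage that narrows or disappears in the null requires DAF-16 partly or wholly.

For the marker, collect at least three biological replicates of those four groups, matching age, temperature and food. Include a daf-2 insulin receptor mutant, and fix the assay if it shows no sod-3 or mtl-1 induction. If those genes are flat only in your line, first try the repressed targets dod-24 and T24B8.5. Subtract the mean cycle threshold of several reference genes from each candidate's, and run a two-way ANOVA on the differences. Adopt a transcript only if the ablation-by-daf-16 interaction shows its response shrinking in the null.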